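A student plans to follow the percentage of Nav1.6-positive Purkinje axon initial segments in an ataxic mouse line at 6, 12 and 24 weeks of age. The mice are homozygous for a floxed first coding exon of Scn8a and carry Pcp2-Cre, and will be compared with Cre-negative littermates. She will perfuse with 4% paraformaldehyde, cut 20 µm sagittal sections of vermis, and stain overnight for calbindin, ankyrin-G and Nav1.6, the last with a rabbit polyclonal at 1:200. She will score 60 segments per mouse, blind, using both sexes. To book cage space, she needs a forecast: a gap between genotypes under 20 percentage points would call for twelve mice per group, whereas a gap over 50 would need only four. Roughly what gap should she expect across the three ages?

Removing the first coding exon from both alleles should abolish Nav1.6 in cells that recombine, while nearly all mature control Purkinje initial segments should stain. The question is whether anything narrows that gap at these ages.

Sampling very young would catch cells that had not yet recombined or still held channel made earlier. However, Pcp2-Cre typically switches on around the first postnatal week and is widespread by two to three weeks. Six weeks therefore allows roughly three weeks or more for clearance. Faint residual staining is possible, but most segments would have to retain it to threaten the design. Sampling very late has the opposite danger, since death of deleted cells could enrich the survivors for cells that escaped Cre. Yet assuming 10% escape, even losing half the deleted cells by 24 weeks would raise the positive share only to about 18%.

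Too much fixation or too little antibody could make controls look negative, whereas too much antibody could make mutants look positive through background or related sodium channels. Sodium channel staining is sensitive to fixation, but 4% perfusion and an overnight 1:200 incubation are ordinary working conditions, with prolonged postfixation the avoidable risk. Nor should negative segments drop out of the count, because ankyrin-G clusters without Nav1.6 and, with calbindin, identifies them independently. Sixty segments give a sampling error of about four points per mouse at 10% positivity, which is small beside the expected effect, and sex should not appreciably change an autosomal deletion.

She should expect a gap of roughly 80 to 90 percentage points at all three ages, with controls around 95% positive and mutants around 5 to 15%. The exact values are estimates, but a gap above 50 is very likely. She should book four mice per genotype at each age and keep postfixation brief.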